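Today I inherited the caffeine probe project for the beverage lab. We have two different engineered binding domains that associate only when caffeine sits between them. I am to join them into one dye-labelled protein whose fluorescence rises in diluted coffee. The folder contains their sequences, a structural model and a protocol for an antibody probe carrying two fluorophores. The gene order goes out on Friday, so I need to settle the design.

What I need is darkness that caffeine can undo. Tryptophans supply quenching only at close range, so I will count them, check their exposure in the model, and order the richer domain first, just behind one N-terminal dye. The antibody protocol is tempting, but a second dye in my linker could stay quenched against the first after binding and leave me with a smaller response. I will start without it. These rules have been tested on only one domain pair, so I will also order the swapped fusion and compare their fold brightening.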